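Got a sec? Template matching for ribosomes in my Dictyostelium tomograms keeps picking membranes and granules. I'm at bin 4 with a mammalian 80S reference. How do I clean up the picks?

Mask out the membranes and granules before extracting peaks, because their strong contrast scores well against almost any template. Segment membranes with MemBrain-seg, threshold the granules, and dilate only slightly to preserve ER-bound ribosomes.

The mammalian 80S is fine for starting. Check its voxel size, contrast sign and handedness, then rerun in pytom-match-pick with spectral whitening, random-phase correction and roughly 7 degree sampling. Use a soft mask about 350 Å across. If a mirrored template scores better, your handedness is flipped.

Tune the cutoff on two or three tomograms, extract generously, and remove the remaining junk by 3D classification in RELION. Then rematch using your own Dictyostelium average. If false picks still dominate, train crYOLO or DeepFinder on the cleaned set.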